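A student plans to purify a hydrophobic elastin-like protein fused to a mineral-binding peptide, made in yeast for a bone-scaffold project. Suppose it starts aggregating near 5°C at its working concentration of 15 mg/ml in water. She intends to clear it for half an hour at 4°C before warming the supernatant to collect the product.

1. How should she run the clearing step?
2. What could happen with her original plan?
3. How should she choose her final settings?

1. She should start with 2 minutes at 4°C and 17,000 g in a pre-chilled rotor and save the pellet.
2. Product could leave with the debris. A similar hydrophobic elastin-like protein from bacterial inclusion bodies has a gradual transition and can stay mostly in the supernatant, with losses growing over time. For her fusion, this is an untested risk.
3. She should compare volume-matched pellets and supernatants from 2-minute and 30-minute spins on a gel. Unless the longer spin loses negligible product, she should choose the shortest one giving acceptable purity.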